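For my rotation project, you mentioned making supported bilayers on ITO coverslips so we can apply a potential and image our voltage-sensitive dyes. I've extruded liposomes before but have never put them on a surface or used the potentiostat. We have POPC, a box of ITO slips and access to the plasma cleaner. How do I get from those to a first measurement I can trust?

Use vesicle fusion, but verify it, because POPC often stays as intact vesicles on ITO.

1. Sonicate slips in detergent, water and isopropanol, dry, and plasma clean for two minutes. Attach a well to the conductive face, with copper tape outside.
2. Immediately add 0.5 mg/mL, 50 nm vesicles in HEPES saline with 2 mM calcium chloride. After an hour, rinse without exposing to air and add dye.
3. Bleach a spot. If it doesn't recover within minutes, try an osmotic shock and compare with glass.
4. Practise on the potentiostat's dummy cell, then connect ITO as working, Ag/AgCl as reference and platinum as counter.
5. Average fifty ±100 mV steps around open circuit potential, starting with di-8-ANEPPS.

Trust signals that scale, reverse with polarity and vanish without dye. Report applied potential, since only part falls across the bilayer.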